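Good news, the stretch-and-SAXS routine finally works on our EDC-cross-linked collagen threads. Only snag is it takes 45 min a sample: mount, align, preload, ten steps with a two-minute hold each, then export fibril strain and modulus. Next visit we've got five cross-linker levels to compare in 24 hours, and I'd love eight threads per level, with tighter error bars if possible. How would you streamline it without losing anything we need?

I'd go after the 25 minutes of handling first and keep the holds. Forty threads currently need 30 hours. Allowing three hours for setup, beam loss and breakages leaves about 31 minutes each, so aim for eight minutes of handling and 28 in total.

Before you travel, glue the threads into plastic window frames at a fixed gauge length, measure their wet diameters and prepare two spares per level. Keep them in buffer, then just clamp each frame and cut its sides. With every thread in the same position, alignment becomes one short scan. Script the preload, steps and exposures, and run the export in the background, checking only that the force and collagen peak look sensible. A second set of grips lets someone mount the next thread during the run.

If that isn't enough, use six or seven steps over the same strain range, keeping at least five in the region you fit. That saves six to eight minutes. Shorter holds are the better choice if you need all ten points, but first recalculate modulus from your existing force logs at 60 and 120 seconds, and fibril strain too if you have the frames. Switch only if the change is small beside the differences you want to detect, at both the lowest and highest EDC levels, since cross-linking alters relaxation. A continuous ramp is faster still, but its modulus won't be directly comparable with your stepped data.

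For tighter error bars, concentrate on diameter, since a 5% error there becomes about 10% in modulus. Average several positions per thread, and track two marks by camera to remove grip slip from the strain. Fit fibril strain against thread strain across several steps, moving to a fresh spot for each exposure to limit damage. Export the absolute D-periods too, in case EDC shifts the value at preload. If it does, compare levels on stress against D, since fibrils that start shorter show more strain at the same period.

Rehearse the changeover at home, then run eight rounds of one thread per level in random order, so lost time still leaves balanced groups. Spend any time left on the spares.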